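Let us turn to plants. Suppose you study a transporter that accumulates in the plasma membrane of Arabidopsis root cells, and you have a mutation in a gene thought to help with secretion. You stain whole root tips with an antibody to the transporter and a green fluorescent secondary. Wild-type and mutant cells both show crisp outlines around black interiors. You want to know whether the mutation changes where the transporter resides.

Ask yourself what a loss inside the cell would look like. It would look black, and your wild type is black already. Meanwhile, even a sluggish delivery system can build up a bright membrane. So this experiment leans toward telling you that nothing happened.

You need to choose your detection for the dimmest place that matters. Swap in a secondary carrying biotin. Wash, add a complex of avidin and biotinylated peroxidase, wash again, and supply fluorescent tyramide. The enzyme now lays down many dye molecules around each antibody.

Work out the dilution and timing on wild-type roots, so that the interior is clearly above background while the signal is still climbing. Then give the mutant exactly the same treatment. Check that interior staining falls in a transporter knockout, and leave out the primary in another sample, because roots have their own peroxidases and biotin.

Remember that twice the glow does not mean twice the protein. Keep ordinary stains alongside, both to assess the membrane and to check whether amplification helps with this particular target.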